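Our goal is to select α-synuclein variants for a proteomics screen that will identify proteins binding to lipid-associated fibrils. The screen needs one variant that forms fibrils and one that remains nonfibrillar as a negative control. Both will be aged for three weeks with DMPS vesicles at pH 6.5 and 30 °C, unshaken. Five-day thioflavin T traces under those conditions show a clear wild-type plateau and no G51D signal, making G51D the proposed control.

The control must be qualified at the age when it will be used, about 500 h. G51D can stay dark for around 200 h, climb near 300 h and end up at least 50 times as bright as wild type. If our control contains fibrils, subtracting its binding partners would remove genuine hits.

Before committing samples, we will repeat the fluorescence assay for 600 h in foil-sealed nonbinding plates with 0.01% sodium azide. The usual 400 h minimum would not cover our aging period. Wild type's plateau will occupy less than 1% of the detector scale, leaving room for late growth.

Circular dichroism will be measured initially, then paired with electron microscopy at 200, 400 and 600 h and on day 21, because steady fluorescence can conceal structural change. Since the expected timing rests on one laboratory's work, we will verify it with independently purified protein.

A control will qualify only if it shows no fluorescence rise, β-sheet gain or fibrils through day 21. If none qualifies, we will use freshly mixed protein and vesicles.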